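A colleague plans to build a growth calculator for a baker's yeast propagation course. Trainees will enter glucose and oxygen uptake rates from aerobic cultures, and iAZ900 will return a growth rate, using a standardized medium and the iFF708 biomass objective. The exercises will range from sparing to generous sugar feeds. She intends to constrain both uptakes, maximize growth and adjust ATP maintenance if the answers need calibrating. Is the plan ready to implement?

Block the mitochondrial aspartate transport reaction in iAZ900 before calculating anything. With this medium and objective, a high-flux loop through that reaction makes aerobic growth come out too high when glucose uptake is large relative to oxygen uptake. Entering both measured rates does not prevent it, so the generous feeds are the exercises most at risk.

The revised procedure has five steps.

1. Find the iAZ900 equivalent of the reaction called `r_1117` in Yeast 6 and Yeast 7. List the reactions involving mitochondrial aspartate and read their equations to distinguish this transport step from the aspartate-glutamate exchanger.

2. Assign that reaction `bounds = (0, 0)` and leave the exchanger working. Edit the reaction directly. It has no gene attached in iAZ900, so a gene deletion would miss it.

3. Save the change in the model that the calculator loads, so that it applies to sparing and generous feeds alike.

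4. For each entry, constrain glucose and oxygen to the measured rates, as she already intends. With only glucose constrained, trainees would see growth rise in a straight line with uptake, which real cultures do not do.

5. Maximize growth and plot the predictions against measured rates. With the block and both constraints, iAZ900 correlates well with measured growth, although individual values need not match exactly.

The proposed calibration is the weak point of the original plan. Increasing ATP maintenance can lower a prediction, which makes it look like a repair, but the unrealistic route remains available to the optimizer. She would be fitting an energy requirement to compensate for a fault in the network, and the trainees would inherit both.

She should build the calculator on the blocked model and postpone any discussion of maintenance until that version is running.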